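An inhibitor that touches two related processes makes one look responsible for the work of both. In sea urchin embryos, Smad6 blocks BMP signalling, but slightly more also suppresses Nodal signalling, probably through similar machinery. The resulting pattern exaggerates BMP's role, and staining for a Nodal target exposes the overlap.

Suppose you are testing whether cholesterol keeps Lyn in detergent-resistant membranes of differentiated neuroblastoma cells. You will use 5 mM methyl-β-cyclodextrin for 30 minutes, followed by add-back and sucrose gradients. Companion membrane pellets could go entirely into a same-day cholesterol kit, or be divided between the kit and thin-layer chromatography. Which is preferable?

Watching only the intended target cannot establish selectivity. The kit resembles staining for BMP targets alone, while phosphatidylcholine and sphingolipids, like Nodal, could contribute unnoticed and inflate cholesterol's apparent importance.

Unlike with Smad6, a low dose is no assured refuge. Mild treatment can reduce those lipids' shares and displace proteins without visibly lowering bulk cholesterol, yet add-back can still rescue. Experience differs across laboratories, so divide the pellets and check.

1. Include vehicle, treated, add-back and time-matched recovery samples.
2. Measure cholesterol by kit, and phosphatidylcholine and sphingolipids by chromatography with standards and linear-range densitometry.
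3. Express each per milligram of protein.
4. Name cholesterol as the cause only if it alone falls and add-back normalises both it and Lyn.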